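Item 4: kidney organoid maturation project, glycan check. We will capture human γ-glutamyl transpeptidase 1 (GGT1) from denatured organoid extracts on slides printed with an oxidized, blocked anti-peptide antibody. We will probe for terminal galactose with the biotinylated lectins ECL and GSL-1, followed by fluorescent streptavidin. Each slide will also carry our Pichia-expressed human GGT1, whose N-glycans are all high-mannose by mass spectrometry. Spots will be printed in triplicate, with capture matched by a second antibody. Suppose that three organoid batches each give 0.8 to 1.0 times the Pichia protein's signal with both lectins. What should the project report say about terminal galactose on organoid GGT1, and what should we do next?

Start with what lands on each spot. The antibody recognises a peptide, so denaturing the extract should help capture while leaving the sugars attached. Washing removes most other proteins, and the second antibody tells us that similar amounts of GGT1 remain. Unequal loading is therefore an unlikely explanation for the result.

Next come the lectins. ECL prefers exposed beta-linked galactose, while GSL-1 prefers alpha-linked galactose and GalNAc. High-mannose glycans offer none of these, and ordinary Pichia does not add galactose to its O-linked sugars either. When lectin flows over a spot, however, it sticks to whatever fits well enough to survive washing, and streptavidin lights it up regardless of which sugar held it. Has anyone shown that little stays on the Pichia protein? Its composition alone does not measure that.

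One would reasonably expect little, and the exception cannot be worked out on paper. Experimental results with these lectins suggest that yeast-made GGT1 can be as bright with both as GGT1 that really carries galactose. Why is unsettled. The evidence is thin and not every lab sees this, so it needs checking on your slides. Meanwhile, matching the Pichia signal could mean plenty of galactose or none.

Report that these data leave terminal galactose undetermined, since the yeast reference may itself bind strongly. Next, make the negative from organoid GGT1, using β1-4-galactosidase for ECL and α-galactosidase for GSL-1, and look for signal loss against a mock digest. Confirm that capture is still equal, and compare the Pichia spots with no-extract spots before using them as a baseline.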